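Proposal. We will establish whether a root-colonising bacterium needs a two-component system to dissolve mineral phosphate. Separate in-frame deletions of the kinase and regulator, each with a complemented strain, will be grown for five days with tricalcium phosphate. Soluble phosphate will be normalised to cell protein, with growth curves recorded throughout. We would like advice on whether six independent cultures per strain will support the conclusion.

Review. Slow growth masquerading as a specific defect would be the usual objection, but your growth curves and normalisation address it. My concern is that every mutant loses half of a working pair, while the conclusion covers the pair as a whole. A remnant can suppress an activity that would be intact if more were removed. Biochemists meet this when a protein fragment resists phosphorylation although a shorter piece of it is readily labelled, possibly because the longer one misfolds.

Your remnants are a kinase with no regulator and a regulator with no kinase. Either might disturb other signalling, so both mutants could dissolve little phosphate while cells lacking both genes perform normally. The evidence for such reversals is thin and the mechanism unproven, but one here would lead you to call a dispensable system essential to the trait. More cultures would only sharpen that error, and complementation would succeed either way, since it gives the remnant its partner back.

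Please add an unmarked, in-frame double deletion and a derivative carrying both genes at near-native expression, with empty vector in the comparison strains. Then set replication by the comparison of double and wild type. Choose the smallest defect that matters, estimate variance in a pilot, and use enough cultures for a confidence interval to exclude that defect if the double is normal. Claim a requirement only if the double is impaired and both genes rescue it.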